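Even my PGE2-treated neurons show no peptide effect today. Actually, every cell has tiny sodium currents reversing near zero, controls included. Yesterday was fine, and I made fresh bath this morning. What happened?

Your fresh bath is almost certainly short of sodium. Reversal near zero means sodium is about equal on both sides, so with 10 mM in the pipette, the bath has roughly 10 mM too. The NaCl was probably omitted, diluted tenfold too far, or swapped for choline or NMDG. Today's recordings tell you nothing about the peptide or PGE2, so exclude them.

The quickest test is to perfuse yesterday's bath, or any trusted sodium-containing external, onto a patched cell. The current should grow and its reversal move positive within a minute or two. Check the suspect bottle's osmolality as well. A low reading points to missing salt, although a normal one doesn't exclude a substitution or a shortfall you made up with sucrose. Remake it from the powders instead of topping it up.

If good bath doesn't help, suspect too much sodium in the pipette, especially if you opened a new internal aliquot or could have filled with bath. Try a known good aliquot. Should both solutions check out, rechloride the wires, check the reference and re-zero the pipette offset. An offset would also shift the activation curve along with the reversal.

Coverslips still in the incubator should be fine. Once a control cell shows yesterday's amplitude and reversal, restart on those with PGE2 and peptide diluted in the new bath.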